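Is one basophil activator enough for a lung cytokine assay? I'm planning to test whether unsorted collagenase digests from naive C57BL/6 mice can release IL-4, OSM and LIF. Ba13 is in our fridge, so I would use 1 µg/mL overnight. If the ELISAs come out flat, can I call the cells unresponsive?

You could be calling responsive cells inactive. That dose of Ba13 leaves all three cytokines at control levels in these digests, while the anti-FcεRIα clone MAR-1 induces them. Sample early too, because by 24 hours background is higher and LIF no longer stands out.

Results are mixed across labs, so while setting up, try both clones at 1 µg/mL, plus a higher Ba13 dose, against matched isotypes on one digest. Make MAR-1 at 1 µg/mL your default, collect at 3 hours, and take IL-4 above isotype as your sign of activation.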